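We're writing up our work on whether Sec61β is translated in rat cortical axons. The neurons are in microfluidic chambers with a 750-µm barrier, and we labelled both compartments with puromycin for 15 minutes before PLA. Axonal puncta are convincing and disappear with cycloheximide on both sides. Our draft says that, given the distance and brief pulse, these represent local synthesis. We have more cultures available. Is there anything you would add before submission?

Yes, I would redo the central experiment with puromycin confined to axons. With your barrier and timing, somatic labelling alone can give axonal signal. That evidence is narrow, but it concerns an ER membrane protein, as yours is. The necessary speed is only 0.83 µm/s, and global cycloheximide removes puncta wherever they originated.

Run axon-only and soma-only pulses in sister chambers, holding the puromycin side at lower volume and fixing immediately after the same interval. Examine both compartments each time. Axonal dosing should leave somata virtually empty, or the isolation has failed. Somatic dosing should light them up and will show how much signal reaches axons.

Include chambers with axonal cycloheximide before axonal puromycin, and check that a day of axon-only Sec61β siRNA reduces puncta. Normalise counts to tubulin-positive area at matched distances in several independent cultures.

Claim local synthesis if axonal dosing beats the inhibitor background with clean somata, and more confidently if it also beats somatic dosing. Until then, write that newly synthesised Sec61β was detected in axons and its origin remains undetermined.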